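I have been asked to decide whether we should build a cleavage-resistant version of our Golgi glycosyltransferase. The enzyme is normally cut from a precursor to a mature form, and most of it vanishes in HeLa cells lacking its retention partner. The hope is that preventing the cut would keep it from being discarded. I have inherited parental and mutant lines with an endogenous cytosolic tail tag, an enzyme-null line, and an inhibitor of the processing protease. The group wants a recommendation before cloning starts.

The routine move would be overnight bafilomycin A1 followed by staining, but that can rescue the enzyme in the Golgi, apparently by stopping its exit. I could wrongly conclude that it never reaches lysosomes and design the construct around the wrong route. A restored band would not help, since blocking either transport or digestion preserves protein.

First, I need lysosomes from cells that have never seen bafilomycin. I will grow two sets of each genotype, feed them dextran-coated magnetite for 24 hours, and chase for 24 hours. One set stays untreated. The other gets E64d, leupeptin and pepstatin A during the 24 hours before harvest. This pairing is essential, because digestion could leave mutant lysosomes with less enzyme than parental ones despite greater delivery.

Next, I will homogenize without detergent, spin out nuclei, capture lysosomes on a magnetic column, and check for Golgi and endoplasmic reticulum carryover.

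I will blot lysates and fractions for the tag, using long exposures and keeping the low-molecular-weight region where membrane stubs would run. For the fractions, I will divide precursor, mature and fragment signals by a lysosomal membrane marker. Some mature enzyme can be lysosomal normally, so I want an increase over parental cells accompanied by fragments, or an excess uncovered by the inhibitors.

I will also stain both sets with compartment markers, set background using the null line, and express Golgi and lysosomal signals separately as fractions of whole-cell signal. A separate bafilomycin dish will show whether fragments decline, which I will read alongside its images. The exit block is inferred from localization and varies between lines, so I cannot assume it in ours.

Finally, I will inhibit the processing protease, confirm that cleavage stops, and repeat the isolation. If precursor still reaches lysosomes, delivery does not require cutting, and I will advise against the construct. If delivery falls, it is worth trying. If I never detect lysosomal enzyme, I will report the question as unresolved.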